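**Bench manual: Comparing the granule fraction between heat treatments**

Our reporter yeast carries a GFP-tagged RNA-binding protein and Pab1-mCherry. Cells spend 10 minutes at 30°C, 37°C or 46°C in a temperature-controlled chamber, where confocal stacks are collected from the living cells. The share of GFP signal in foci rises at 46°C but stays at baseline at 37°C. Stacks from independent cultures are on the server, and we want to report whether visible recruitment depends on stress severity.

A granule fraction measured after native lysis includes only associations that survive extraction. Proteins recruited under mild heat can then go missing even though Pab1 pellets, which is the reason to crosslink cells before fractionating them. Here the fraction comes from living cells that were never broken open, so that loss cannot occur. Analyze the stacks as usual.

1. Outline the cells and subtract background, so that fluorescence from the medium does not inflate the totals.
2. Apply one spot-detection rule to unsaturated images from all temperatures, because changing thresholds can create differences.
3. Divide GFP intensity in foci by whole-cell GFP intensity to allow for variation in expression. Record foci per cell as well.
4. Average within each culture and compare both heat treatments with 30°C, since cultures are the independent replicates.
5. Measure overlap with Pab1-mCherry wherever foci appear, because a spot alone does not identify a stress granule.

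If the pattern holds across cultures, report that visible recruitment occurs at 46°C and is not detected at 37°C under these conditions.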